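How can a preparation look right when much of the target is missing? To map where a ligand binds, biochemists label a membrane complex, partly digest it and spin it through a gradient. The main band can appear where expected even though a strongly labelled piece stays behind, perhaps freed by detergent.

Cultures of pheochromocytoma, an adrenal tumour, can be similarly deceptive. Their gel dome contains an impressive cluster, while organoids develop on the surrounding floor and escape a dome-only harvest. In each case, a distinctive portion lies outside what gets collected.

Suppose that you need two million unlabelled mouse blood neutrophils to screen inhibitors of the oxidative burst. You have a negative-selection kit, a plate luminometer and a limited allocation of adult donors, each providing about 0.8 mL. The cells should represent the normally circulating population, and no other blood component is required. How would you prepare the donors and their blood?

Selection also divides a sample into kept and rejected portions, and a target's attachments can send it the wrong way. The parts correspond as follows.

- The kit's product, like the band or dome, is what you would normally keep.
- Neutrophils bearing platelets, like the loose piece or outlying organoids, probably end up elsewhere.
- High purity, like a normal band or large cluster, says nothing about the loss.

Untreated donors could therefore exhaust your allocation. Unlike the other cases, collecting more widely is no solution, because it would bring back unwanted cells.

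Platelet binding is common in mouse blood, lowers recovery and survives slow spins, so remove the platelets before bleeding. Under an approved protocol, pilot about 2 µg/g of intravenous anti-GPIbα several hours ahead, and confirm over 90% depletion using CD41. Check recovery, CD11b and oxidative burst against isotype controls. Provisionally allow about five donors instead of thirteen or fourteen, then replace those uncertain figures with your measured yield.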